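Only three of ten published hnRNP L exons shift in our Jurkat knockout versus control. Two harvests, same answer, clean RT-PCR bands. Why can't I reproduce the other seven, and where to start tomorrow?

Most likely your assay is fine and those seven exons depend less on hnRNP L under your conditions. Published targets often transfer only partly between cell types, and activation state matters in Jurkat cells. The next possibility is adaptation, perhaps through hnRNP LL, especially if the published work used acute knockdown. Residual or truncated protein comes third. A selected control clone might also be low in hnRNP L, leaving only the most sensitive exons to differ.

Tomorrow, start with the published methods and your existing gels. Compare cell line, stimulation, depletion method and effect sizes, and check that your primers cover the exact events in the right genome build. An exon already fully included or skipped may have no room to move, and shifts below about ten points are easy to miss. Quantify borderline cases with fewer PCR cycles.

Then blot for hnRNP L, ideally with an antibody recognising a region downstream of the edit, and for hnRNP LL. Include a dilution series of parental lysate, and if your control is low, repeat the RT-PCR against parental cells. Residual protein in the knockout calls for another clone or guide. If the targets came from activated cells, match that treatment, typically about 20 ng/ml PMA for two to three days, with CD45 exon 4 as a positive control.

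If conditions already match, knock down hnRNP L in parental cells and test at 72 hours, alongside a second knockout clone, since two harvests cannot exclude a clonal quirk. Exons responding only to knockdown suggest adaptation, provided your control has parental protein levels. If they never move, proceed with your three and confirm them by rescue.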